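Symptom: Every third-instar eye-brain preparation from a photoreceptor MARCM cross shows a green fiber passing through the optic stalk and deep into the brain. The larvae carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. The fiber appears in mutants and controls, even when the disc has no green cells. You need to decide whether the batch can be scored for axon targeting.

Keep the batch, confirm that the fiber is Bolwig's nerve, and leave it out of every count. Expect this larval optic nerve to express GFP even with Tub-Gal80 present. Treating everything green as clonal adds a false deep projection to each hemisphere, while rejecting these samples wastes good material.

**Identification:** The nerve begins near the mouth hooks, crosses the eye-antennal disc and follows the stalk to the larval optic neuropil. None of its cell bodies lie in the disc.

**Scoring:** Image the whole disc, stalk and lobe, and require a green disc cell body for each axon. Apply the same rule to controls. Discs without labeled cells should score zero.

**If the fiber carries Ro-tau-lacZ:** This does not establish R2-R5 mistargeting, because that marker also labels the nerve.

**If the whole photoreceptor field glows:** Suspect missing Gal80.

**If the nerve is absent:** Check dissection damage, imaging depth, driver and reporter.

**Verification:** Documentation of this pattern is sparse, so confirm it in your own full-genotype larvae without heat shock.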